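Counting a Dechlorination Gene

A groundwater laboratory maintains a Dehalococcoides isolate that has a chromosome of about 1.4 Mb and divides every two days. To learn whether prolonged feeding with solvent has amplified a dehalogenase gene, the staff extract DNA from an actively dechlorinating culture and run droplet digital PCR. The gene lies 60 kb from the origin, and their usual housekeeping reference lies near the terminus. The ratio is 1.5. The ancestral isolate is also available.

This ratio does not establish amplification. Partly replicated chromosomes carry origin-proximal genes in excess, by up to 2^(C/τ), where C is replication time and τ is doubling time. Slow growers may also replicate slowly, so one copy can plausibly read 1.5, whatever fork speeds from other species predict. Divide the gene's concentration by that of a single-copy neighbor within about 10 kb, outside any suspected repeat. Then measure neighbor/housekeeping in both isolates at matching growth stages. A gene/neighbor ratio near 1, with neighbor/housekeeping similarly elevated in both, supports one copy.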